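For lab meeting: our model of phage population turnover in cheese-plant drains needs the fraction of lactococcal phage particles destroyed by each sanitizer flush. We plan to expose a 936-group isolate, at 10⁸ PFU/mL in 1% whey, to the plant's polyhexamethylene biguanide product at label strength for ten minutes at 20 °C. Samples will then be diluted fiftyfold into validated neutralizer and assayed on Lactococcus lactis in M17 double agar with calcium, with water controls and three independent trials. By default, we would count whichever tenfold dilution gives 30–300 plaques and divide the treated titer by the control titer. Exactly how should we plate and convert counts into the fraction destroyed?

We start with the arithmetic. After neutralization, our control holds 2 × 10⁶ PFU/mL, so 0.1 mL of a further thousandfold dilution gives about 200 plaques. Carried-over biguanide could inhibit the lawn, and the neutralizer could harm phage or host, but validation covers both. Whey consumes some sanitizer, as it would in a drain.

However, this biguanide is also a polycation, able to bridge negatively charged particles. A clump of a hundred live phage makes one plaque, which we would score as 99% destruction. Can clumps form in time? At 10⁸ particles per mL, diffusion needs roughly half an hour to halve the count, so phage alone would clump only modestly in ten minutes. But whey supplies far more material, and its proteins, negatively charged near neutral pH, can flocculate with the polymer and collect phage. Water controls would miss this, and quenching free biguanide need not dissolve existing flocs. We therefore need to disperse them before diluting.

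We split each neutralized sample, including controls, and bring one half to about 0.5 M NaCl with 0.1% Tween 80, mixing gently for thirty minutes. Those conditions are a starting guess, and the two control halves will show whether they cost infectivity. We neither spin nor filter, since that would discard trapped survivors. From both halves we plate 0.1 mL in duplicate, undiluted through 10⁻⁴, and count plates with 30–300 plaques.

Our titer is the mean count times 500 times the further dilution factor, corrected for added volume. For each trial we calculate one minus the ratio of dispersed treated titer to dispersed control titer, reporting empty plates as a detection limit. A rebound confined to treated samples shows how much apparent killing was reversible.

The default risks counting clumped survivors as destroyed, so we use the dispersed result. Because some clumps may persist, it enters the model as an upper bound on the fraction destroyed.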